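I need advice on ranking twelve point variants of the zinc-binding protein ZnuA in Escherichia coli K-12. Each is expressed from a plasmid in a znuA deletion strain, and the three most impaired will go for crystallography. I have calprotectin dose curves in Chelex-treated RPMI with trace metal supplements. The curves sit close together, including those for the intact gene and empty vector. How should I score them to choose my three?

Growth under calprotectin reflects the supply of two metals, manganese and zinc. When both run short, even cells with intact ZnuA can struggle. Since your two controls barely separate, a ranking now might be mostly noise. Collect the ranking data again with 25 µM manganese and no zinc supplement.

Start with just those controls. The approach rests on one mutant in another species, and findings from other groups are mixed, so verify manganese tolerance, dose range and reading time in K-12.

Make up Chelex-treated RPMI with 0.1 mM CaCl₂, 1 mM MgSO₄, 10 µM FeSO₄ and enough MnCl₂ for 25 µM final. Manganese must outlast the protein's binding capacity, which in µM is the dose in µg/mL divided by 24, or about 17 at 400 µg/mL.

Prepare calprotectin in 20 mM Tris (pH 7.5), 100 mM NaCl, 10 mM β-mercaptoethanol and 3 mM CaCl₂. Add one volume to four of medium, covering 0–400 µg/mL. Give overnight cultures an hour at 1:20 in unsupplemented Chelex-treated RPMI, then inoculate at 1:50.

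Alongside, run series with no manganese or zinc, with 25 µM zinc only, and with both. The empty vector should trail with manganese only and catch up with zinc. Don't lean on rescue by itself, because surplus zinc also occupies calprotectin's manganese site.

Look at the raw curves, then express each 10–12 hour reading relative to that strain in the same medium without calprotectin. Quote IC50 values only where fits converge. Add a minimal amount of zinc only if a strain won't grow in the calprotectin-free manganese medium.

Once the controls separate, rank all twelve at the dose giving the clearest gap. Confirm your bottom three in rich medium with about 10–25 µM TPEN, checking that zinc and the intact gene each restore growth.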